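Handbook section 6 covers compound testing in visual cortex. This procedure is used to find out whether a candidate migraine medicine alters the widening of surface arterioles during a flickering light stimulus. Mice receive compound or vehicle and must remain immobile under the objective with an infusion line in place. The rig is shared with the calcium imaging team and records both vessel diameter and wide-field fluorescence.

1. Leave out chlorprothixene and maintain about 1% isoflurane in both groups. The sedative can almost eliminate dilation despite normal-looking wide-field calcium, concealing a compound's effect.
2. Stay below roughly 1.5%, because higher doses reportedly blunt responses.
3. Once resting diameter is steady, time the peak in pilot recordings, because light isoflurane preserves or increases dilation but delays it.
4. Confirm that vehicle mice dilate clearly more with flicker than without. This advice rests on limited auditory cortex evidence, and laboratories disagree, so it needs testing here.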